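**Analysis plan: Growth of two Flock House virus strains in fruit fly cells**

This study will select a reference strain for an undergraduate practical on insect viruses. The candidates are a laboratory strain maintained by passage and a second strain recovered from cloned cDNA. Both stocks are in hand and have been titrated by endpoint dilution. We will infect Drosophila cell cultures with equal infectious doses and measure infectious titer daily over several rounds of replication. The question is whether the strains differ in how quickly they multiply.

We will compare the strains at MOIs of 0.001, 0.01 and 0.1 in triplicate, with 0.001 prespecified as primary. Passaged stocks can contain uncounted defective particles that depress growth even at 0.01, so that dose alone could misrank them.

Log titers will be tested for a strain-by-dose interaction, allowing for repeated sampling. A pre-plateau gap at all doses will support a strain difference. A shortfall restricted to higher doses will be classed as a probable stock artifact and rechecked with an independent stock. The 0.001 anchor is provisional until this series verifies it.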